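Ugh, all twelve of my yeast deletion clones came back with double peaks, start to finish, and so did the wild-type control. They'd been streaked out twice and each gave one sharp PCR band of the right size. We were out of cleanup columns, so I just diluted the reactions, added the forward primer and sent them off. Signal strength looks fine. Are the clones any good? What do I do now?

Your clones are probably fine. The unpurified reactions still contained reverse primer, so sequencing ran from both ends and gave two overlaid reads. That explains the strong signal and why the wild type did it too.

Clean up the remaining PCR product, or repeat the PCR, and resend it with one primer. None of these options needs columns:

- Enzymatic cleanup is easiest. Add 2 µL of ExoSAP-IT to 5 µL of product, then incubate for 15 minutes at 37 °C and 15 minutes at 80 °C. Exonuclease I plus shrimp alkaline phosphatase does the same job.
- Magnetic SPRI beads at 1.8 volumes work well if a neighbouring lab has some.
- Most sequencing providers will purify the product for a small fee, and may still have your samples.

If you're short of time, send all twelve. Otherwise, try the wild type and two or three clones first, since that's usually all the clones you need. Should the traces still be mixed, gel-purify the band and use a nested sequencing primer.

Keep the clones in the meantime. If your primers lie outside the homology arms and the deletion band differs in size from wild type, you already have good evidence of correct targeting. A negative PCR inside the open reading frame will also exclude a retained copy.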